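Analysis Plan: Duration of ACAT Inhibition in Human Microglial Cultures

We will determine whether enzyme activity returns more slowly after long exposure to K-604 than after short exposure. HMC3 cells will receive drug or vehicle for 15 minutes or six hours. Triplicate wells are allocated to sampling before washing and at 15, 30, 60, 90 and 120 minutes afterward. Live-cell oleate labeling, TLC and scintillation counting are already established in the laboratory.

The primary endpoint will be ACAT activity in CHAPS lysates reconstituted into mixed micelles with excess cholesterol (1.8 mM, with 11.1 mM phosphatidylcholine and 9.3 mM taurocholate). Cholesteryl ester will be counted after a ten-minute reaction with radiolabeled oleoyl-CoA at 37°C.

Live-cell labeling will be reported only as esterification flux. Both exposures are long enough to concentrate cholesterol around the enzyme, possibly to different degrees, so the ensuing overshoot would confound the comparison. Adjustment for total cholesterol or triglyceride labeling cannot remove that effect.

Specific activity will equal (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein assayed). Values will be converted to percentages of identically washed, time-matched vehicle. We will compare the time each exposure group takes to regain half its lost activity.

Interpretation requires linearity with time and protein, plus dose-dependent inhibition in unwashed cultures, confirming that K-604's effect outlasts lysis and dilution as expected. Any sustained rise above vehicle will trigger checks of cholesterol saturation and ACAT abundance before recovery times are estimated.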